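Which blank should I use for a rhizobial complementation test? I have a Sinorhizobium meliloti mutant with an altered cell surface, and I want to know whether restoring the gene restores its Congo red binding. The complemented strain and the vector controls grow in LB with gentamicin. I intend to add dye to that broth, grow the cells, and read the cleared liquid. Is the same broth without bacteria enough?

Best answer: It will serve as your dye reference only once both it and the cultures are free of gentamicin. That drug can make Congo red insoluble, so centrifugation removes dye that your cells never bound. Bacteria may influence the amount, which makes subtracting a matched blank unsafe.

Grow selective starters, exchange their medium for drug-free LB, and keep gentamicin out of every assay tube. This advice rests on a qualitative observation, so try incubating sterile dye broth with and without the drug and looking for red sediment after spinning.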